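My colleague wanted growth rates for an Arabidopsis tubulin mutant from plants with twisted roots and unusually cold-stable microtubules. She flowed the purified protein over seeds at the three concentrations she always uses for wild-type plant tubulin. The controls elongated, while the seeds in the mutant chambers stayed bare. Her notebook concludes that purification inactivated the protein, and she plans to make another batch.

That conclusion is premature, because a mutant favoring assembly may be polymerizing away from the seeds. She should first dilute it stepwise to well below the wild-type range. If growth appears only there, she should fit rate against concentration for each protein and compare slopes. If nothing works, she can compare a 1:1 mutant and wild-type blend with pure wild type at matched totals. The wild-type half must fail to grow when tested alone, so that growth implicates the mutant. Blending has little evidence behind it and needs independent repeats.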